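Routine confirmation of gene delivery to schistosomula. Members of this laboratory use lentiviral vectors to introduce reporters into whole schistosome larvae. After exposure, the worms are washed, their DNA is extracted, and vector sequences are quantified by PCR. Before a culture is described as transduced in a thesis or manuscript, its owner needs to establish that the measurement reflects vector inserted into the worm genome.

1. Keep antiretrovirals out of the pass criteria. Although standard in mammalian cultures, they can leave larval provirus signal intact despite integration, even when the drug needs no activation. Expect treated and untreated worms to look much the same. Support for this is limited, so test other stages or species directly.
2. Split DNase-treated vector into equal doses and heat one at 65°C for two hours. This provides a negative control independent of drug entry. Its early and late cDNA should be near background at 24–48 hours.
3. Preamplify between vector and host retrotransposons with two independent anchor sets, then run vector qPCR. Divide preamplified copies by copies in equally diluted, unamplified DNA to obtain relative provirus. Active vector should clearly exceed heated vector.
4. Sequence the junctions, because intact particles can deliver DNA that never integrates. List separately those with the terminal CA directly against host sequence, since these bear the signature of integrase.
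5. Call the culture transduced when heating eliminates the signal and authentic junctions are found. Otherwise, suspect residual plasmid or unintegrated DNA.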